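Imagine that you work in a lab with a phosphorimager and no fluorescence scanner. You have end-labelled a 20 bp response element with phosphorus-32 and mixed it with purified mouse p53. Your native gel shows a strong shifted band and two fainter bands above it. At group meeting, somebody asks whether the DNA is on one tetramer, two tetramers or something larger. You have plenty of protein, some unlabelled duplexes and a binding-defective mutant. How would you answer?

You would fix the complexes lightly and look for the radioactivity on an SDS gel. Another native gel will not settle it, because mobility there mixes size with shape and charge.

Now, the chemists among you will object. Glutaraldehyde links proteins well and duplex DNA poorly, so surely the detergent sets the probe free. Yet some of that duplex stays with fixed p53 all the way through a cold run. The position of a band gives you the assembly's size, and its label tells you that DNA is there.

Here is how you do it. Put up to 2.5 micrograms of protein and up to 250 nanograms of DNA in 50 microlitres, and allow 15 minutes at 25 degrees. Add fresh glutaraldehyde to 0.025 percent and wait 20 minutes. Resist adding extra, since too much alters migration. Add SDS sample buffer, and stay away from the heating block unless you have shown that the DNA survives it in place.

Run a 4–12 percent MOPS gel at four degrees and 150 volts for around three and a half hours. Free probe may enter the lower buffer, so treat that as radioactive. Expose the wrapped gel to your screen, then stain the protein and superimpose the pictures. You are looking for label at about 260 kilodaltons, the tetramer, and at steps of 200 to 250 above it.

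What about controls? Since you are using an isotope in place of the established dyes, confirm retention with fixed, unfixed and probe-only lanes. Run protein alone and your mutant with probe, and expect stained ladders without radioactivity. Challenge parallel reactions with unlabelled specific and nonspecific duplexes, watching the upper bands particularly, because a single tetramer picks up nonspecific DNA too.

Finally, nobody knows whether the duplex is bonded or caged, or what fraction remains. These counts therefore cannot give you a binding constant or the number of duplexes per complex.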